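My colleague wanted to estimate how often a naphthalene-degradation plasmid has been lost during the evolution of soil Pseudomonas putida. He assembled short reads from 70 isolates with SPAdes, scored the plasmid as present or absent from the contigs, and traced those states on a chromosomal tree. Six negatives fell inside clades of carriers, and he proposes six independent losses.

Any of those losses could have happened in the computer. SPAdes can drop an entire plasmid from its contigs and graph despite ample supporting reads, and each false negative can invent an evolutionary event. Before counting, he should map every negative isolate's trimmed reads to the plasmid alongside its own assembly. Isolates with nearly complete plasmid coverage, at a plasmid-to-chromosome depth ratio like that of confirmed carriers, must be rescored as positive. He can then repeat the reconstruction, remembering that the remaining negatives may include losses in the laboratory.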